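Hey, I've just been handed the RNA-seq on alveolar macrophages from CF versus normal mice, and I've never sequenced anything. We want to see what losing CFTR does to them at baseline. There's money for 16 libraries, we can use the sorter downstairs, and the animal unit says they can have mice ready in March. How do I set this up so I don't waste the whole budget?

First ask which CF line it is. Avoid gut-corrected FABP-hCFTR mice, whose macrophages can express human CFTR, leaving it in both groups. I'd sequence eight transgene-free Cftr nulls and eight wild-type littermates, one mouse per library.

1. Request co-housed mice aged 8 to 12 weeks, four per sex per genotype, plus spares. Match diet and laxative treatment.
2. Meet the sequencing core now, and rehearse through to RNA before March, aiming for RIN above 8. Check that RNA for mouse and human CFTR by RT-PCR.
3. Lavage with cold PBS/EDTA and sort 20,000 to 50,000 live CD45+ CD11c+ Siglec-F+ cells into lysis buffer. Record neutrophils to flag inflamed lungs.
4. Balance genotypes across collection days, extract with a micro kit plus DNase, and prepare all libraries together.
5. Order low-input poly(A) libraries at 25 to 30 million read pairs each. Analyse with DESeq2, including sex and day.

If mice run short, six per group is reasonable. Keep tissue to regenotype, because Cftr reads will be too sparse.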